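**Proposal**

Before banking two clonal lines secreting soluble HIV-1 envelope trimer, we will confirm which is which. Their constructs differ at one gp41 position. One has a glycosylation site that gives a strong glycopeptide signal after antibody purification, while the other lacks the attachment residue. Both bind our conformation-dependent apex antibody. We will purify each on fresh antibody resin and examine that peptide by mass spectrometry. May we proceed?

**Review**

Column carryover would be the standard objection, but fresh resin removes it.

I also considered that only molecules which hold on will be examined, which can distort proportions, much as rinsing roots dislodges clumping bacteria and makes them seem poor colonizers. Here, antibody selection can push occupancy up by 20 percentage points or so, even in gp41, far from the apex. An estimate for all secreted trimer would need tag capture and size exclusion.

That enrichment may well occur, but your answer depends on no proportion. Selection cannot change a peptide's identity or put a glycan on a residue that is absent. Proceed as written, assigning one line by its glycopeptide and the other by its variant peptide.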